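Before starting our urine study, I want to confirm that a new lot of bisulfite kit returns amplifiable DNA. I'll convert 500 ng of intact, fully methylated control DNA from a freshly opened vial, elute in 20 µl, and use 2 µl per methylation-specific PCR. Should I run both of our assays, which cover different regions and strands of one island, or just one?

You might wonder whether the control has deteriorated through repeated thawing, but a fresh vial removes that worry.

Using one assay in place of two is risky when each depends on its own few molecules, because either target can be missing by chance. This probably explains why such assays often flag different men in 10 ng of urine DNA, raising both detections and false positives when combined.

That kind of dropout needs scarcity. Each of your reactions receives the equivalent of 50 ng, roughly 15,000 copies before losses, all of them methylated. Even heavy conversion losses leave ample template for either assay, so a second would only repeat the answer. Run just one, with your usual no-template control.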